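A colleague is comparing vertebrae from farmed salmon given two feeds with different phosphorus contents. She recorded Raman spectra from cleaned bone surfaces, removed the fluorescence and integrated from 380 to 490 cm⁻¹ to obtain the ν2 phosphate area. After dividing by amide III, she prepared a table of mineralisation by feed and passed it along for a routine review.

Most people would integrate first too, but this window includes an organic shoulder at 380–410 cm⁻¹, making poorly mineralised vertebrae look better than they are. Moving the baseline anchor onto that shoulder would cut away phosphate instead. She should reanalyse 375–500 cm⁻¹ with five non-negative Gaussians, holding one at 388–397 cm⁻¹ for the matrix and starting the others near 420, 430, 450 and 460 cm⁻¹. Those four need width limits to prevent them absorbing the shoulder. Their combined area, without the matrix component, belongs in her table's numerator.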